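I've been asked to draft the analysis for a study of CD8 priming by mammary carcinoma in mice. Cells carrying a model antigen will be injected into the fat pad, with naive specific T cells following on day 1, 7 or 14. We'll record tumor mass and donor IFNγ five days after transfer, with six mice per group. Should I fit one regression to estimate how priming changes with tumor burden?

The points at one end of my curve would also be those closest to the implantation. A short-lived effect of starting an experiment can create an apparent trend in any variable that increases afterward. My smallest tumors will be the ones accompanied by fresh injection debris. If that boosts priming, the fit will slope downward, and I'll report that bulk suppresses T cells even if bulk does nothing.

There is a precedent in melanoma growing in lung. Small established nodules can present plenty of antigen and still generate few IFNγ producers, with clear nodes and no progressive growth. Only the day 1 transfer works well, probably because injected cells are dying. That pattern hasn't held in every lab, and I can't assume it in the fat pad.

So I'll plot the transfer days separately, treat day 1 as a positive control, and leave it out of the burden regression. Mass will be examined within each later transfer day. I'll also request unchallenged recipients, parallel mice for CD69 at 24 hours, and nodal tumor PCR at transfer and harvest. If day 7 already shows full CD69 induction and little IFNγ in clear nodes, I'll report a defect that precedes both large tumors and invasion.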